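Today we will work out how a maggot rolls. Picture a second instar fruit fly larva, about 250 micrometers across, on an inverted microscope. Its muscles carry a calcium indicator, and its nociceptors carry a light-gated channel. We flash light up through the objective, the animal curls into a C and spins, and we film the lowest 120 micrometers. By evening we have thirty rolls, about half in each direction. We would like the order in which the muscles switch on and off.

You might think that having both directions gives us the whole cycle. But a roll is a wave traveling around the body. Muscles tighten going into the curve of the C and loosen coming out, and our slice catches just one of those events. Which one? A larva rolls toward the side where it senses harm, and our flash probably drives the nearest nociceptors hardest. Roughly four rolls in five will therefore show tightening, whichever way the animal spins.

So the first and biggest decision is the trigger. Ours suits the question of switching on. To see switching off, collect about six rolls for each one you need, or stimulate the Goro command neurons downstream. They can yield either view, perhaps because they bypass information about stimulus location.

Second, film at around 60 frames per second, because one turn takes only about 1.6 seconds. Third, score direction and visible phase independently, report the totals before discarding anything, and keep the two views apart in analysis. Fourth, require both brightening and shortening before calling a muscle active, and verify on a few recognizable muscles that tracked ΔF/F climbs toward the bend.

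Fifth, put every roll on one clock: phase = (t − t0)/T. Start at t0, when a middle segment's ventral midline is centered, and let T be the time it takes to return. Sixth, read onsets from contracting views alone. A muscle that vanishes into the crowded bend may still be working.

If all is well, matching muscles fire nearly together along the body, the wave runs from belly to back on one flank and back to belly on the other, and opposite rolls are mirror images. Transverse muscles that stay dark are merely undetected in that phase. Finally, the evidence for four in five is narrow, so count again whenever you change the preparation or lighting.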